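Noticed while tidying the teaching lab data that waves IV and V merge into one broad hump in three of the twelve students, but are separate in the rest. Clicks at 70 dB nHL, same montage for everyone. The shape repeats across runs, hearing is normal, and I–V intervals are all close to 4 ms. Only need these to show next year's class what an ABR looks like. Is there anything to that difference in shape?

That is a normal variant, usually called the IV/V complex, and three in twelve is unremarkable. The two waves are only about half a millisecond to a millisecond apart, so small differences in anatomy and timing can blend them. With repeatable traces and normal I–V intervals, there is nothing to follow up.

For the class, I would:

1. Show a trace with separate peaks first, labelled I to V.
2. Put a fused one beside it, marking V at the last peak or shoulder before the large downward slope, since students tend to pick the highest point.
3. Overlay the repeat runs to show that both shapes are real.

If you recorded a contralateral channel, include it, as it often separates IV and V more clearly.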